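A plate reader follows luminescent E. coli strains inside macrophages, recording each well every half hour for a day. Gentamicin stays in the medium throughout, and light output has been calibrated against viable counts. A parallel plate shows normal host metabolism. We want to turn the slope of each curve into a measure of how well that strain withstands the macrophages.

Let N be the live intracellular population. It divides at rate g, is killed at rate k, and exits at rate r. Bacteria that exit are killed by gentamicin and go dark, so

dN/dt = (g − k − r)N.

The logarithmic slope thus gives g − k − r, whereas the question concerns g − k. As arithmetic, losing a tenth every two hours leaves under a third after a day without any macrophage killing. Normal bulk metabolism does not make r zero, since a few dying cells can eject bacteria.

We therefore need a separate observation of exit. Wash parallel wells twice, give them antibiotic-free medium for about two hours, and plate the complete supernatant (S) and lysate (L). Then S/(S+L) estimates the fraction leaving per window. Report it beside each slope, sampling several windows because r may vary. A steep decline with substantial release does not establish poor survival.

This assumes no extracellular division. Verify that for each strain by microscopy in the assay medium, since absorbance can miss early divisions, and shorten the window if any occur.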